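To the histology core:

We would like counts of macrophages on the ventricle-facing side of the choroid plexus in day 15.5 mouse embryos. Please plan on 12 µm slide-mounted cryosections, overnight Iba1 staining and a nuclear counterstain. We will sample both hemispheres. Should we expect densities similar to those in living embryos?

Reply:

Antibody penetration is the usual concern, but overnight staining is ample for sections this thin. More troubling is that the cells perch outside the tissue, where a grip adequate in life may fail during solution changes. Intestinal glands in culture can similarly detach in buffer lacking magnesium, probably because adhesion requires it. If your macrophages leave the plexus, we would report misleadingly low densities.

On the embryonic ventricular wall, cryosections lose and scatter macrophages, while agarose-covered slices approximate the living arrangement. Your surface and age need their own test. Send extra brains with the ventricles intact. We will embed them, cut 500 µm vibratome slices, re-embed each in agarose and only then stain. If these yield more attached cells per area than littermate cryosections, or we find cells stranded on the slides, we should use the thick slices for your counts.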